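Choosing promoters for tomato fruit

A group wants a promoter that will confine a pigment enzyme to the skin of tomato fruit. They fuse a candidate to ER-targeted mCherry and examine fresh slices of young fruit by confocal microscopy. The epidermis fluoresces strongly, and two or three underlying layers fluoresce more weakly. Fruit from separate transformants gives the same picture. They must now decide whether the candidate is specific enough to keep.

Rejecting the promoter on this picture would be premature. An ER-targeted construct can also yield free mCherry, which is small enough to pass through plasmodesmata. The resulting halo resembles weak promoter activity and recurs in separate transformants because they carry the same construct.

The decisive observation is where the fluorescence lies within the dim cells. Collect thin, highly magnified sections through their nuclei, with exposure adjusted for them, and score each layer. A network and a ring around a dark nucleus indicate expression, provided the protein was not inherited through division. Signal filling the nucleus and cytoplasm, and weakening with depth beneath an ER-labeled epidermis, indicates probable import, though it cannot exclude slight expression. Haze that disregards cell walls suggests optical spillover.

The evidence for this behavior comes from Arabidopsis roots, so it should be tested in fruit. Drive ER-targeted CFP or a bulky tandem fluorophore from the same promoter. If the deeper signal disappears at comparable sensitivity, it was probably an artifact, and the promoter remains a good candidate.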